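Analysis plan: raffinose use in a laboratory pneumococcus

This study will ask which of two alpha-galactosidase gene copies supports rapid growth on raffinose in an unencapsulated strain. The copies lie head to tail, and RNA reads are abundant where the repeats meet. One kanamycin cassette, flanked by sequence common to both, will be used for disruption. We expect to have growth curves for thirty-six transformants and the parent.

Growth curves will be grouped by insertion site before they are interpreted. It is tempting to assume that thirty-six clones must include both knockouts, but at such a pneumococcal duplication they can all be first-copy knockouts that retain the phenotype. This skew is unexplained, and only genotyping will show whether our locus has it.

About a dozen colonies, drawn from separate transformations, will each receive two copy-specific PCRs and a junction PCR, with parental DNA as the control. A clone qualifies only if it keeps the junction and has exactly one disrupted copy.

Should both classes qualify, independent clones of each will be compared on raffinose. Should the second-copy class be absent, our first attempt will be to anchor one arm in sequence found only at that position. This is not an established solution, and it cannot rescue a toxic insertion.

We will call the copies redundant only if each mapped knockout still grows rapidly. With unaffected first-copy knockouts alone, we will report that the first copy is dispensable and the second is untested.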